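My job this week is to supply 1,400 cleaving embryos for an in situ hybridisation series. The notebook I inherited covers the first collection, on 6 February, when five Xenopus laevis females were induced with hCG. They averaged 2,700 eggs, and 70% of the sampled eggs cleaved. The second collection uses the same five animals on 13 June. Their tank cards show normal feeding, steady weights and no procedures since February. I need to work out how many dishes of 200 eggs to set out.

The number of embryos from a clutch depends on both egg number and fertilisability, and these can respond differently to a recent ovulation. When a rested female is induced again after only seven days, she lays about as many eggs, but a smaller share may cleave. On that schedule I would budget for about two-thirds of the earlier cleavage proportion, remembering that the decline is less well established than the unchanged yield.

Do my frogs fit that description? They are the same individuals, and this is their second collection for the project. However, February to June is more than four months, and they have not been induced in between. They are rested females again, so I have no reason to discount February's figure.

The ordinary calculation stands. I need 1,400 / 0.70 = 2,000 eggs, which is ten dishes, and five females should cover that comfortably. I will put two dishes under each frog's number, since any clutch can disappoint, and look at the first divisions while there is still time to fertilise more.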